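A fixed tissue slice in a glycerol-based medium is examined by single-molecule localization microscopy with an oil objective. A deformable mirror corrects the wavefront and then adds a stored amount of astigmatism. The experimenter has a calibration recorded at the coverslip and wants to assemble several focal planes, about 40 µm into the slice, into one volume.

These data arise because astigmatism stretches a molecule's image one way above focus and the perpendicular way below it. A calibration converts the width difference, wx − wy, into z.

**1. Will the stored amount work at 40 µm?**

It will probably be too weak. The small index mismatch produces spherical aberration whose higher orders remain after correction and suppress the stretching. Rounder spots are read as lying near focus, giving flattened planes that may not connect.

**2. Why is calibrating at depth insufficient?**

Axial error is approximately the uncertainty in wx − wy divided by the curve's slope. Measuring a shallow slope does not steepen it.

**3. What should the experimenter do?**

The astigmatism must increase with depth. Simulate the point spread function at each depth with the actual optics and indices, refocus, and take out only the mirror's corrected modes. Fit spots for several trial amplitudes and choose the one that reproduces the coverslip curve. Apply it after correction, then check that shared structures coincide between planes once drift and focal shift are corrected.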